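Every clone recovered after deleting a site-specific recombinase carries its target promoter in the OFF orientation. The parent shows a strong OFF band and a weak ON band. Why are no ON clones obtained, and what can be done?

Most likely the deletion has worked as it should and frozen each promoter in whatever orientation it had when the recombinase was lost. The parent is mostly OFF, so most clones will be too. If 5% of cells are ON, ten independent clones will all be OFF about 60% of the time, and clones from one integrant may not be independent. Endpoint PCR can also exaggerate a minor orientation, so ON cells may be rarer than the band suggests.

Measure the ON fraction by orientation-specific qPCR, and test a pool of your deletion colonies with the same primers. About 60 independent clones give a 95% chance of finding one at 5% ON, and you need about 300 at 1%. Screening in pools of ten makes that manageable. It also helps to start from an integrant with a high ON fraction, or to enrich ON cells if you have an antibody or a visible phenotype.

If ON is rare, I would put the recombinase back into an OFF deletion clone on an inducible, curable plasmid, using a replicating vector because the gene must be lost again. Supplied this way, the enzyme can make ON much commoner than in the parent. That may not hold for every switch, so express it and compare orientations with the parent by PCR, passaging longer or adjusting expression until both are well represented. Then cure the plasmid by passaging several independent cultures without antibiotic, and screen sensitive single colonies. About 30 suffice at 10% ON. This also shows that the enzyme drives the switch and gives you closely matched ON and OFF strains. Restreak candidates and confirm that they have the ON band alone and have lost the plasmid.

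If ON clones remain much rarer than expected, there are two other possibilities. The ON state may slow growth or reduce survival during selection, so pick small and late colonies and minimise passaging. Alternatively, a second recombinase may drive ON to OFF, as FimE does in E. coli when fimB is deleted. In that case, ON clones will regain the OFF band on passage.

The most dependable fallback is to install the ON orientation by allelic exchange, with one inverted repeat disrupted so that nothing can flip it back. Check that the downstream gene is expressed, and freeze stocks early.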